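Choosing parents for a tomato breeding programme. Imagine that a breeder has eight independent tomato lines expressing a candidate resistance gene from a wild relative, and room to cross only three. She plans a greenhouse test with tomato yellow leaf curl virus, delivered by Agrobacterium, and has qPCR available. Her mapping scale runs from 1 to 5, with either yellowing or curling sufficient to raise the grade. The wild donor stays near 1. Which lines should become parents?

A severity grade of this kind arises when an observer sees two symptoms and writes down the worse. A green plant with established curling thus earns a 3, just like one that is both yellow and curled. A resistance transgene can greatly reduce yellowing and viral DNA while barely changing curling, so selecting for donor-like grades could discard useful parents. Whether tomato behaves this way is not established, and the first infection should be arranged to find out.

1. Grow about ten plants per line, with infected empty-vector controls and mock-inoculated plants of every line.

2. Give each plant one score for yellowing and another for curling. Use 1 for absent, 2 for very mild, 3 for established in at least two leaves, 4 for more widespread, and 5 for severe almost throughout.

3. Score as control symptoms emerge, once they are established, and again at about four weeks, since protection can fade. Compare each symptom with the controls by Mann–Whitney test.

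4. On two early dates, measure viral DNA in young leaves and shoot apices by qPCR against a plasmid standard curve. Express it as copies per picogram of total DNA. Fold reduction is control load divided by line load.

5. Keep the combined scale if the symptoms move together. If they diverge, retain both scores. A reduced symptom with less virus supports partial resistance, whereas unchanged load suggests tolerance. Curling in mocks points to the transgene itself.

6. Confirm protection by bombardment, to exclude blocked Agrobacterium delivery.

7. Before rejecting an unprotected line, check its splice isoform and protein accumulation.

Credit the gene with resistance if independent lines show less virus and at least one reduced symptom. Then cross the three lines with the strongest and most lasting reductions, even if they look sicker than the wild donor.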